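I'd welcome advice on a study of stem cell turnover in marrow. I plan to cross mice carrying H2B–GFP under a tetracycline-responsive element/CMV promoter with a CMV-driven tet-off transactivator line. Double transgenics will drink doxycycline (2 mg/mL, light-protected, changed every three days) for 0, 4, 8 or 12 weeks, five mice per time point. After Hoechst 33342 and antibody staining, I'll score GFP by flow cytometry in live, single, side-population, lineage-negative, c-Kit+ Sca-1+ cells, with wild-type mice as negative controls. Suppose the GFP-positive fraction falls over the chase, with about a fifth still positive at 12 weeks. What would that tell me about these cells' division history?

I'll follow the GFP from its source. It is transcribed, deposited in chromatin and halved at each division, so retention records quiescence only if synthesis stops. Doxycycline disables the transactivator, but cannot stop transcription that never needed it. The responsive element's minimal CMV promoter can fire by itself, depending on integration site and cell type, and such leak is a recognised problem for H2B–GFP in haematopoietic stem cells.

Would it be large enough? Histone-bound GFP is stable, so even weak synthesis accumulates above wild-type autofluorescence and could account for a fifth of cells. Wild-type mice lack the reporter and cannot reveal this. The decline doesn't exclude it either, because induced label could be diluting towards a leaky floor.

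At the other end, cells become negative through protein turnover as well as division, and CMV-driven labelling may be incomplete initially.

I therefore couldn't conclude that a fifth had remained undivided, or even divided rarely. I'd expect background expression to contribute, in a proportion that needs measuring. Run reporter-only littermates lacking the transactivator through the same gates and time points, ideally alongside double transgenics given doxycycline from conception. Only fluorescence clearly above those controls, compared with week-zero intensity, supports slow division.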